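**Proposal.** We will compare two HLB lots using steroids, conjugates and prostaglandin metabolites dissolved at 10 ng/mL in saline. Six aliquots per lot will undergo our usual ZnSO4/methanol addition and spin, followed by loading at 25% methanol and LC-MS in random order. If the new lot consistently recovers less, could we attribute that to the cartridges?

**Review.** A spin ahead of the step under test gives me pause, since material left in a tube can be mistaken for material lost later. With plasma, precipitated protein probably carries off bound analytes. There I would digest first with proteinase K and calcium for 15 minutes at 37 °C, which helps recovery, and avoid phosphoric acid, which can hurt it.

That route of loss needs protein, and your standards are in saline. There is nothing to digest, and both lots receive the same solution. A consistent shortfall would point to the new cartridges under these conditions. Please proceed as written.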